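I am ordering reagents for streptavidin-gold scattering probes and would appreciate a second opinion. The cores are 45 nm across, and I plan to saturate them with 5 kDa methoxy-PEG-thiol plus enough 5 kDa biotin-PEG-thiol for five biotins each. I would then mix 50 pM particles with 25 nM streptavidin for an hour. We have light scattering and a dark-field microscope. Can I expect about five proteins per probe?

Order 3 kDa methoxy-PEG instead, and keep the biotin reagent at 5 kDa. The biotin needs to stand above the coat. With matching lengths it is mostly shielded, and streptavidin may bind at only 10²–10³ M⁻¹s⁻¹. Putting your concentration and time into f = 1 − exp(−kCt) gives about 1–9% occupancy, so most probes would carry nothing despite your hundredfold excess.

With the new coating, feed particles gradually into stirred 25, 250 and 2,500 nM streptavidin. Remove free protein and dilute to a common particle concentration. Use light scattering to check aggregation and the microscope to assess loading by counting initial attachments per minute to biotinylated glass, less those on blocked glass.

Once the rate levels off comfortably below the transport limit, use that sample as your reference. Five times the ratio of sample rate to reference rate estimates proteins per probe. This assumes proportional capture and five usable sites, so it may run high. The kinetic figures come from a narrow range of conditions, and your own titration should set the recipe.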